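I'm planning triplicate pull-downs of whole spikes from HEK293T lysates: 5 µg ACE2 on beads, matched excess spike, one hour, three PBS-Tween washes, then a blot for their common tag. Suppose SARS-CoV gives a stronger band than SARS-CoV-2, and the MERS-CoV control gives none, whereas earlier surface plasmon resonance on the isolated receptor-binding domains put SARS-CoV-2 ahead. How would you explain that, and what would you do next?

My leading explanation would be that SARS-CoV-2 has the tighter-binding domain, but presents it less readily in the whole spike. I'd next test whether changing that exposure changes the ranking.

Each receptor-binding domain switches between a down position, where the ACE2 site is hidden, and an up position, where it can bind. An isolated domain is always exposed, so the surface plasmon resonance never included the cost of opening. A spike that stays closed more often can be captured less well despite having the better binding surface. The blank MERS-CoV lane fits specific capture, since that spike uses DPP4.

Could changing methods alone have flipped the order? A washed pull-down favours complexes that dissociate slowly, so SARS-CoV-2 would need to owe its higher affinity to faster association while actually letting go sooner. That seems unlikely for these two similar interfaces, and your existing sensorgrams will show the off-rates. Both spikes are also trimers meeting the same beads and washes, so any difference in multivalent grip would mostly reflect how many domains are available, which brings me back to the spike itself.

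I'd quantify the triplicates against input, counting both full-length and cleaved tagged bands, then compare wild-type SARS-CoV-2 spike with established open-stabilised and locked-closed reagent constructs, keeping the isolated domains alongside as references. If exposure is the explanation, opening should narrow or reverse the gap, and locking should nearly abolish capture.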